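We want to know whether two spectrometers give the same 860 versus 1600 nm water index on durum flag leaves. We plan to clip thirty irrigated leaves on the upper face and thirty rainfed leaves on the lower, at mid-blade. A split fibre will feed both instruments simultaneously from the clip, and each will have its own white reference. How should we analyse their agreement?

Most people would worry about leaves warming between readings, but yours are simultaneous.

The design does resemble a risky one, in which groups differ in a side trait that lifts the score and so appear to differ in the target property. Wheat's lower face sends back more near-infrared light and less at 1600 nm, probably because of structure or composition. It seems wetter on your index, although the strong water bands say otherwise, so your rainfed leaves will be flattered.

To mislead you, however, face must differ between the things being compared. You are comparing instruments, and both receive light from the same patch. Whatever the face adds is present in both readings.

Use the ordinary paired analysis. Subtract one instrument's index from the other's for each leaf, plot the differences against the pair means, and report the mean difference with its limits of agreement.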